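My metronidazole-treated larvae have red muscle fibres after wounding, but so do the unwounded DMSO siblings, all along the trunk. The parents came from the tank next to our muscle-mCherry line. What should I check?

My best bet is that the muscle-mCherry transgene has got into your stock, through a stray fish or a mix-up. Red fibres in unwounded DMSO siblings mean that neither the wound nor the drug is needed to produce them.

Start by imaging a few larvae beside known muscle-mCherry larvae and wild types, at the same age and settings.

- If the pattern matches the muscle line, fin-clip the parents and run a PCR spanning that line's promoter and mCherry, since mCherry primers alone may detect both constructs. Adult carriers often have visibly red muscle under a fluorescence stereoscope, so look first. Replace any carriers.
- If the fibres are scattered and the parents test negative, your own line may be expressing in muscle, or labelled progenitors may be passing mCherry into fibres during normal growth. Compare with a verified stock, and choose parents giving the cleanest pattern.
- If wild types look similar, or the signal also appears in the green channel, it is autofluorescence. Set your threshold against those larvae.

If the source remains unclear, outcross each parent separately to wild type. A single contaminating insertion should give uniformly red muscle in about half the offspring, independently of your intended pattern.

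Meanwhile, don't score red fibres as regeneration in this clutch. You may still be able to measure repair with phalloidin or birefringence.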